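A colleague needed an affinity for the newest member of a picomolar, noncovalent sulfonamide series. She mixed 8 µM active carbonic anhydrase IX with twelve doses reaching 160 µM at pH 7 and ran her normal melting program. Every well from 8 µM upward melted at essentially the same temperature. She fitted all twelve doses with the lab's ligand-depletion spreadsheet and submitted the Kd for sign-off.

The flattening begins exactly at one equivalent, where equilibrium theory predicts further stabilization. Sluggish ligand release could be responsible, and fitting those wells overestimates Kd.

She should refit through only the inhibitor-free control and the 8 µM well. As this correction is thinly validated, she should also titrate at pH 5, with matching unfolding parameters, to reduce affinity. Using the pKa values of sulfonamide (pKs) and zinc-bound water (pKz), she can compare intrinsic values, Kd/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]. Sign-off should wait until they match within roughly twofold.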